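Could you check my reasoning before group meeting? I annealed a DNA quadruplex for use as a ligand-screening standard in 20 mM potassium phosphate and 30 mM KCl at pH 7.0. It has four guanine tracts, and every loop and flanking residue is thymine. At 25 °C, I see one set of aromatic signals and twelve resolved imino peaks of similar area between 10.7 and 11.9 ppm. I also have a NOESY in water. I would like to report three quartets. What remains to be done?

Three quartets is the right reading, and your existing data should let you finish.

A neutral spectrum can undercount when loop cytosines pair and stack on an outer quartet. Their exchange between protonated and neutral forms can broaden that layer's iminos out of sight, which calls for titrating the folded sample to below pH 6. Your loops and flanks are all thymine, however. There are no cytosines to pair, and thymine does not take up a proton in this range, so you can stay at pH 7.0.

First, integrate the guanine Hoogsteen iminos and divide their total area by four times the average area of a resolved single proton. Twelve equal signals give three. Next, use the NOESY to verify that all twelve belong to guanines, since a protected thymine imino can appear nearby. Finally, trace the H1–H8 contacts around each layer, looking for three closed cycles of four guanines. Use a site-specific nitrogen-15 label only if an assignment is ambiguous. Once the cycles close, report three quartets along with your buffer and temperature.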